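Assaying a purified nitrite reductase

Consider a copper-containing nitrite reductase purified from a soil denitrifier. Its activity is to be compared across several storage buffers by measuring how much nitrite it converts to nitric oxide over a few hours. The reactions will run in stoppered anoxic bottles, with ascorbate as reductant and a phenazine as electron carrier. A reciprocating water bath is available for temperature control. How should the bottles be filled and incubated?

A gaseous product invites both a roomy bottle and vigorous agitation, but these are separate choices. In preparations of the anammox organism "Ca. Kuenenia stuttgartiensis" assayed with this chemistry, enlarging the gas space or flushing it with nitrogen increases activity, whereas shaking decreases it. A purified copper enzyme need not share either response. Even so, agitation cannot be assumed harmless, and a depressed rate could make a partly active sample look dead.

Begin with a small volume under plenty of gas, for example 0.3 mL in a 20 mL bottle. Then let the enzyme settle the question of motion. Divide one stock between still and agitated bottles, in triplicate, with the same fill, temperature and precautions against oxygen. Accompany each set with blanks lacking enzyme. Determine the nitrite consumed after two and four hours, deduct the loss in the blanks, and compare the difference between the mean rates with the variation within each set.

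Unless agitation gives a gain well beyond that variation, run the whole storage-buffer series in a motionless bath.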